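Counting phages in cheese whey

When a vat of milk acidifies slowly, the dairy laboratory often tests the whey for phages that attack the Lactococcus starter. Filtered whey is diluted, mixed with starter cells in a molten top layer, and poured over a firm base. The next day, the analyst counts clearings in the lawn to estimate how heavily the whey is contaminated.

The customary top layer contains 0.5–0.75% agar, which can shrink plaques and leave the estimate severalfold too low. Stiff gels probably hinder phage movement. Agarose is a poor remedy despite its purity, because even when dilute it can give fewer plaques than equally dilute agar, at half the width or less. Begin with ordinary agar at 3 g per liter (0.3%). Since the evidence covers few phages, plate the same whey at 0.2% and 0.5% too. Adopt a concentration that sets dependably and below which the count stops rising.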